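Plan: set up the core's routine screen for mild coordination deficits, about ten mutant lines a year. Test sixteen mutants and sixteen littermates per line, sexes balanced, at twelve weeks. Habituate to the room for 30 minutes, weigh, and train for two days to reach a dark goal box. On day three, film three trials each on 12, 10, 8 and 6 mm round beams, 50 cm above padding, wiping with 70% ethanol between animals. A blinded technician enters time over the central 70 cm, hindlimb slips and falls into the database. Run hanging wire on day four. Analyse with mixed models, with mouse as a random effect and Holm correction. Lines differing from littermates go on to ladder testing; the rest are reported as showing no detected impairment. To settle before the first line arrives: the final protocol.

Because a negative result ends testing for a line, the main concern is whether an impaired mouse could produce normal numbers. The task itself should be hard enough, since round beams down to 6 mm challenge even healthy adults. Two training days and a dark goal box should limit hesitation. A fixed beam order mixes width with practice and fatigue, but both genotypes share that order. Body weight and weakness can mimic poor coordination, and the recorded weights and hanging wire give you ways to recognise them.

The weak point is what reaches the database. Counting slips assumes that the mouse walks on top of the beam, placing its hind feet step by step. On a narrow rod, an impaired mouse may instead drop onto its belly, clasp the sides with its hindlimbs and pull itself along. Feet that are never placed on top cannot slip off, and clasping prevents falls. That animal could score as well as a littermate that walks normally and occasionally misses a step, or even better.

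Crossing time might catch this, but shuffling can be reasonably quick (though findings on this differ between labs), and pauses make times noisy. Hanging wire may be normal because grip is preserved. The ladder could expose the deficit, but the line would never get there. The evidence would be on film while the report said that no impairment was detected.

I would keep the apparatus, schedule and group sizes, and make one change to the scoring. Have the technician classify every trial as upright walking or as clasping or dragging, using written definitions and example clips. Treat abnormal crossing as a prespecified outcome that can send a line to ladder testing, with slip counts interpreted only for walking trials. I cannot say how many lines will compensate this way, but I am fairly confident that it is a real risk across ten lines a year, and covering it needs only a little more time with videos you already collect.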